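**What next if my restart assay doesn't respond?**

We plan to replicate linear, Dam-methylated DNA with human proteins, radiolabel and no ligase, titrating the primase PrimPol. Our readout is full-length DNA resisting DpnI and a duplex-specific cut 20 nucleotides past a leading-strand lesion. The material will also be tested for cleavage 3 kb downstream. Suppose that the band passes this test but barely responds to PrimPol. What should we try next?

**Best answer**

Before changing the reaction, ask whether your criteria identify just one molecule. When different species meet the same criteria, the expected one gets the credit. In beer analysis, a fungal infection marker passes for coumaroylserotonin by mass, and it takes a look at the fragments to distinguish them.

Your candidate impostor is the lagging-strand daughter. With yeast proteins, some survive a cut at 20 nucleotides, for unknown reasons, and they are duplex downstream as well. If that happens with human proteins, a steady background could overstate restart and conceal PrimPol's effect.

Run the resistant band in a denaturing second dimension. Okazaki fragments of a few hundred nucleotides would reveal contamination, while stalled and restart strands would indicate re-priming. Then stagger three different sites from about 20 to 85 nucleotides and add the enzymes cumulatively. Yeast gaps can exceed 85 nucleotides, but PrimPol might restart closer, so don't adopt the widest digest automatically. Repeat your titration with the shortest window that removes the Okazaki signal and retains both leading-strand products.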